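Anyone transfecting three premixed plasmids would naturally assume that a cell expressing one expresses them all. Many don't, for unknown reasons, so a single marker overcounts complete cells and understates their output. The general problem is that evidence of a treatment's arrival gets taken as proof of its whole effect.

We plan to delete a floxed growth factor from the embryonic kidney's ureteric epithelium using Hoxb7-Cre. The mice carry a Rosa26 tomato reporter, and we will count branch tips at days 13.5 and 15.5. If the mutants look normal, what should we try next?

Here too, one visible event vouches for another. Wherever they come apart, unaffected cells are counted as treated and the effect shrinks. Tomato resembles the marker plasmid, though the mechanisms differ: it proves recombination only at its own locus. Red cells might still secrete the factor, sending us prematurely to the mesenchyme.

A standard early driver can hide a phenotype. For Wnt5a in lung branching, Shh-Cre can miss defects seen with later Sox9-Cre, probably because it deletes incompletely. Other labs report mixed results, so test the possibility in kidney:

1. Score loss in individual ureteric cells during branching, using a probe within the floxed exon.
2. If loss is partial, consider flox/null animals.
3. Repeat with an independent ureteric driver, even a later one, including Cre-only controls.
4. Report "no defect detected" for the genotype and stages, withholding "dispensable" until timely, near-complete loss is shown.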